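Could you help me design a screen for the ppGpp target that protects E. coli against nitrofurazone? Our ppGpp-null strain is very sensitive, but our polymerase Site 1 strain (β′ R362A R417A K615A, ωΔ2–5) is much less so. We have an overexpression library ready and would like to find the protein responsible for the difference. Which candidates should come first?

Put Site 1 itself first, because much of that difference may come from your allele. It mainly removes phosphate contacts and preserves guanine recognition. Residual binding is a plausible, though unproven, reason for its mildness.

1. Build β′ K615A I619A D622A Q623A with ω intact. This disrupts guanine packing and recognition as well as a backbone contact.
2. Titrate wild-type and both mutant elongation complexes against 0.1 µM radiolabeled ppGpp, and spot onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration. Expect a wild-type Kd of roughly 17 µM and pocket-mutant binding too weak to fit. Precipitation above 12.5 µM makes affinities approximate.
3. Repeat the nitrofurazone dose series with the new strain. It should approach ppGpp-null sensitivity.
4. Move the pocket mutation into the null background. At doses leaving measurable survival, it should add no sensitivity, which argues against an independent polymerase defect.

Open the library only if a reproducible gap remains between the pocket mutant and the null. Otherwise, you could spend months seeking protection that Site 1 already explains.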